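A hasty reader takes every "new" response to an altered photograph as proof that the viewer spotted the alteration. But a viewer who cannot recall the original answers identically, so forgettable pictures can earn impressive discrimination scores.

Similarly, a fluorescent probe that tumbles slowly in cell extract seems to have bound its target protein. Leftover nucleic acids give that signal too, probably through viscosity, even with no target present. In each case, one number pools two sources.

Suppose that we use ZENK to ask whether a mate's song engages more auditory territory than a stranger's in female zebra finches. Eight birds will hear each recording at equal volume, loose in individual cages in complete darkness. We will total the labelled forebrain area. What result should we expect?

The two stimuli may excite different amounts of activity, and if activity adds to the measure, the livelier group scores higher.

| Score | Intended source | Extra source |
|---|---|---|
| "New" answers | Discrimination | Failed recall |
| Slow tumbling | Binding | Nucleic acids |
| ZENK area | Hearing | Movement |

Expect a bias towards whichever song provokes more movement, although only observation can say which that is. Playback can start half or more of these birds hopping despite darkness, and the resulting ZENK around the song nuclei could pass for extra auditory territory.

Compare only awake, quiet, still females. Pilot each song under infrared video, and divide eight by the fraction that qualify to obtain each group's starting size. Score movements blind through playback and the previous hour, using a common cutoff fixed from resting controls before examining tissue. Analyse movers separately, and report exclusions for each song, since selection may favour less responsive females.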